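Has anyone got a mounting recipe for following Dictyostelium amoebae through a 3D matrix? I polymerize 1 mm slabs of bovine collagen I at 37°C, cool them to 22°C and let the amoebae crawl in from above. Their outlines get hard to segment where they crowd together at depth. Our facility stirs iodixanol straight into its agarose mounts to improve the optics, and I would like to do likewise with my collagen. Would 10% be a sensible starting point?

Stirring iodixanol into the mount is customary with agarose, but with collagen it will probably leave you without a slab. Collagen I has to build fibrils to solidify, and iodixanol can halt this at only 3%. The effect lifts on removal, yet a cautious 10% is already well above that level.

Polymerize your slabs exactly as you do now, and bring in the iodixanol afterward by diffusion. Make it up in a buffer whose osmolality suits the amoebae, cover the slab and refresh the solution two or three times. Budget around an hour at your thickness, and four times that if you double it. Estimate the index as 1.335 + 0.0016 × percent w/v, adjust until deep outlines look crispest, and film in the same solution.

Whether formed fibrils are wholly unaffected remains an open question. Try a plain slab, a soaked slab and a premixed one without cells, and tip each to see whether it holds. Appearance can mislead, because an intact gel also looks clearer when matched. Then verify that soaked slabs last a whole recording and that the amoebae crawl normally.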